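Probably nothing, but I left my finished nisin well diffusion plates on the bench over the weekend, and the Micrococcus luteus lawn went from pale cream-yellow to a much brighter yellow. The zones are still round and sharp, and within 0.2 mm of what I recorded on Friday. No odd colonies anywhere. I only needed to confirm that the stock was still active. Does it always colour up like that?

Yes, that's normal. Micrococcus luteus makes a yellow carotenoid pigment that builds up as the lawn ages, and a few days at room temperature in the light often makes it much brighter. The exact shade varies with the strain and medium.

Your nisin stock is active. A difference of 0.2 mm is within ordinary reading error, and nothing you describe suggests contamination. Keep Friday's measurements as your result, and the plates can go in the autoclave waste.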